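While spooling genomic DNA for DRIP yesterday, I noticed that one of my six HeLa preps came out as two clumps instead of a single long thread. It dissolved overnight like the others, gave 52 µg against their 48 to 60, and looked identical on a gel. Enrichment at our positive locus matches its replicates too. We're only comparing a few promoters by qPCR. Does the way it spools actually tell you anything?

Very little, and your prep sounds fine. Being able to spool DNA tells you that it is reasonably long and concentrated. Whether it forms one thread or two clumps mostly depends on how the alcohol mixed in and how the rod caught it.

Your yield, gel and positive-locus enrichment are much better evidence, and all match. Keep the sample with its replicates and carry on with the promoter qPCRs. In future preps, the thing to notice would be DNA that won't spool at all, which can mean low yield or heavy fragmentation.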